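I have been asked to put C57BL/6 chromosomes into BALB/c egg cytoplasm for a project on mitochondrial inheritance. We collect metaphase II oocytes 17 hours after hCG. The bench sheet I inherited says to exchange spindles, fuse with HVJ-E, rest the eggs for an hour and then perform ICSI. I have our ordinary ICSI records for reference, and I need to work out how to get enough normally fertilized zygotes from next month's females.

That hour of rest worries me. Aspiration and fusion can activate an egg even with HVJ-E, probably by admitting calcium, so some spindles could enter anaphase with no sperm present. Our late collection makes this more plausible. If the sperm goes in first and the exchange follows at once, fertilization may stay near our ordinary ICSI level.

I will take only as many eggs as I can finish without pausing. I will inject each intact recipient away from its spindle, move it straight into 2.5 µM cytochalasin B for 5–10 minutes, and remove that spindle. Then I will dip half the donor karyoplast in HVJ-E for 40–60 seconds, slip it under the zona and press it against the membrane for 3–5 minutes. I must wash well, because leftover drug can block polar body extrusion.

My score will be zygotes with two pronuclei and a second polar body divided by reconstructed eggs, alongside ICSI-only controls. Support comes from one laboratory and results elsewhere are mixed, so I will run both orders within sessions, with about 80 age-matched eggs each.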